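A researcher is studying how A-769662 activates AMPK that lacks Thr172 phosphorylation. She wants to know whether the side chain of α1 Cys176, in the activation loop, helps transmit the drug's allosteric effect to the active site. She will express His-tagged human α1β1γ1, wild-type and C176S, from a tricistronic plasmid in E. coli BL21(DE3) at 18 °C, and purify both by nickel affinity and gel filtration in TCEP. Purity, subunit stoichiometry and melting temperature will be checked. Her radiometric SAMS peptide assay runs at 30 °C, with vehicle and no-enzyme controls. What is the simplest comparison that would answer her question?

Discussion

The natural comparison is drug-stimulated activity in wild type and C176S. For a difference to report transmission, both preparations must contain similar proportions of enzyme able to bind the drug and respond.

Gross misfolding or subunit loss would be caught by the planned checks, and TCEP makes cysteine oxidation an unlikely source of difference. Thr172 phosphorylation should be negligible because E. coli lacks the upstream kinases. Basal activity will consequently be very low, which makes fold activation unstable, but comparing background-subtracted initial rates avoids dividing by a number close to the blank.

Bacterial expression does not leave the complex wholly unphosphorylated, though. AMPK autophosphorylates β1 Ser108 during expression, and that phosphate helps form the A-769662 site between the kinase domain and the carbohydrate-binding module. Without Thr172 phosphorylation, activation by the drug alone depends strongly on it. The measured rate therefore comes mainly from the Ser108-phosphorylated fraction, whose size depends on each protein's own activity inside the bacteria. An activation-loop substitution could reduce that autophosphorylation, yielding a pure, stable mutant that responds poorly even though transmission is intact. Purity and melting temperature would not reveal this, and extra drug cannot be assumed to compensate.

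She should therefore compare A-769662 dose-response curves for wild type and C176S at matched Ser108 phosphorylation, without AMP. The one added precaution is to measure that occupancy by mass spectrometry in both preparations. If it already agrees, she can proceed directly. If it differs, she should allow further autophosphorylation with MgATP, desalt, and confirm the match before comparing them.

Matching curves would indicate that the cysteine thiol is dispensable, although serine might substitute for some contacts. A lower plateau at equal occupancy would support a role in reaching the drug-activated state, provided basal catalysis has not fallen in proportion, while a rightward shift alone could reflect weaker binding. Unequal autophosphorylation is only a risk, but I am fairly sure that a weakened response would be uninterpretable without measuring it.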